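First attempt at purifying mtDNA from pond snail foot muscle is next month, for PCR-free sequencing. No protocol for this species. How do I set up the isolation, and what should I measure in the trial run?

I'd use differential centrifugation followed by DNase, which removes nuclear DNA while intact mitochondria protect theirs.

1. Starve snails for two days, wipe off mucus, and finely mince 0.5–1 g of fresh foot.
2. Dounce gently in ten volumes of ice-cold 200 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EGTA and 0.2% BSA. Filter through mesh.
3. Clear twice at 800 × g for 10 minutes, then pellet at 10,000 × g for 15, all at 4°C.
4. Resuspend in EGTA-free buffer with 5 mM magnesium chloride, 0.1 mM calcium chloride and 100 U/mL DNase I for 30 minutes at room temperature.
5. Add EDTA to 20 mM and wash twice.
6. Extract with proteinase K, CTAB and chloroform to remove mucus polysaccharides, including an RNase step.

In the trial, compare 5 and 15 strokes, with and without DNase. Save some homogenate and every fraction and run qPCR for COI and a single-copy nuclear gene, tracking both enrichment and mtDNA recovery. Measure final yield by Qubit, purity by absorbance, and fragment size against your facility's requirements. Yield is the likeliest obstacle, so scale up from those results.

If enrichment is poor, nuclear material may be escaping the clearing spins. Try an extra 10 minute spin, then collect mitochondria from its supernatant at 13,000 × g. The best force depends on the tissue, so compare 2,000, 4,000, 6,000 and 8,000 × g.

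If you only need the mitogenome sequence, 5–10 Gb of PCR-free reads from total DNA usually suffices. Freeze some tissue as that fallback.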